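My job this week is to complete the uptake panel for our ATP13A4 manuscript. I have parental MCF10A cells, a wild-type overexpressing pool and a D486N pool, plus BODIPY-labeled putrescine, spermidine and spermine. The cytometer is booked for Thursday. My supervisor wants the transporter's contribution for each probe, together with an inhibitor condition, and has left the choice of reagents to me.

The usual move would be to add benzyl viologen and count the lost fluorescence as transport, but here I might lose none. It can work on native uptake in breast cancer cells without reducing uptake in non-tumorigenic ATP13A4 overexpressers. Perhaps it acts on an upstream step that varies between lines, although that is unproven. I could end up calling an active pump idle.

I will order the competing spermidine analog MGBG, methylglyoxal bis(guanylhydrazone). On Thursday, every line gets vehicle or 10 µM MGBG for 30 minutes before two hours with one of the probes at 1 µM. I will use heat-inactivated serum, omit aminoguanidine, and wash before reading.

For each probe, background-subtracted wild-type vehicle minus mutant vehicle gives me the contribution. I will report inhibition separately as 1 − (wild-type treated − mutant treated)/(wild-type vehicle − mutant vehicle), because MGBG is not specific and may block only partly.

I also need a viability check, since overexpressers tolerate MGBG less well. Excess unlabeled spermine would be a risky fallback because it is toxic to them.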